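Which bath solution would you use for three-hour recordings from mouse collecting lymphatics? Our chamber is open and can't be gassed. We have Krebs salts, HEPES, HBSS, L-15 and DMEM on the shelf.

I'd use HEPES-buffered saline made from your Krebs salts, as it holds its pH in air. A standard recipe, in mM, is 140 NaCl, 4.7 KCl, 2 CaCl2, 1.2 MgSO4, 1.2 NaH2PO4, 10 HEPES and 5 glucose. Adjust to pH 7.4 with NaOH at 37 °C, aim for 290 to 300 mOsm, and add 0.5% BSA before the final pH check.

L-15 is the best ready-made alternative, particularly for longer recordings. HBSS will do if it contains calcium and magnesium and you add 10 mM HEPES. Avoid ordinary bicarbonate Krebs and DMEM, which turn alkaline without CO2. High-glucose DMEM is a poor choice even with HEPES, since its 25 mM glucose can slow contractions, at least in popliteal vessels.

Evaporation is your main risk over three hours, so superfuse at about 0.5 mL/min or exchange the bath with prewarmed solution every 15 to 20 minutes, between measurements.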